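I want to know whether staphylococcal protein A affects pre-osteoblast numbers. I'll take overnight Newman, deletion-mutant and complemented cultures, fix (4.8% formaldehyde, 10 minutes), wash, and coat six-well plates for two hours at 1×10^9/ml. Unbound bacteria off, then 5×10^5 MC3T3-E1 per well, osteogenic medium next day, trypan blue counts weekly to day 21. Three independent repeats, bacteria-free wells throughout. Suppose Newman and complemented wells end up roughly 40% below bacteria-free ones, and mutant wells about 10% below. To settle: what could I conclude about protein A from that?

I could conclude that protein A on the bacterial surface lowers viable pre-osteoblast numbers in this system, provided the pattern holds across the three repeats. It would account for roughly 30 of the 40 percentage points, or about three quarters of the reduction.

Deletion removes most of the effect and complementation restores it, which ties the difference to spa and argues against a stray mutation. The remaining 10%, if distinguishable from noise, reflects other bacterial components or the coating itself.

Could formaldehyde have spoiled the protein A? It is covalently anchored to the wall, and formalin-fixed S. aureus binds IgG well enough to be a standard immunoprecipitation reagent. All three strains get the same brief fixation, and if that had inactivated the protein, Newman would resemble the mutant. Partial damage would tend to shrink the gap, so the conclusion stands.

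Counts measure the net of division, death and detachment, so the wording to use is that surface protein A is required for most of the reduction in viable MC3T3-E1 numbers caused by fixed Newman.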